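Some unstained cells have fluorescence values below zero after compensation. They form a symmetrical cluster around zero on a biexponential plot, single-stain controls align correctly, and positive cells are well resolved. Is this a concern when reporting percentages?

No, this is what correctly compensated data should look like. Baseline subtraction and compensation both operate on measurements with some random error, so cells with almost no fluorescence land slightly above or below zero. A symmetrical cluster, aligned single stains and well resolved positives give you no reason to change anything.

Keep the events below zero in your analysis, because they are ordinary negative cells and belong in the denominator. Just make sure that your parent gates and negative quadrants extend far enough down to include the whole cluster, since clipping it would inflate the percentage positive. Stay with the biexponential display, apply consistent gates across comparable samples, and report the percentages as usual, naming the parent population.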